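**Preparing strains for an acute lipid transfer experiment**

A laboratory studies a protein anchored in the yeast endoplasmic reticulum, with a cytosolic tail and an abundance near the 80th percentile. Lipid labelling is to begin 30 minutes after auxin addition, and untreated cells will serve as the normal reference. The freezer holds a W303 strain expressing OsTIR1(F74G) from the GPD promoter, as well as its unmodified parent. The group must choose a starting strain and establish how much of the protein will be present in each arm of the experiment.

Both arms depend on the receptor level, and the ready-made strain may compromise both. Expression from GPD, also called TDH3, can strip protein from the untreated reference while leaving a larger remnant after auxin. Moderate expression from ADH1 is already sufficient, so the additional receptor has no advantage to offset these risks.

**Construction.** Return to the parent and integrate ADH1-driven OsTIR1(F74G). This is the decision that matters most. Attach a fluorescent degron to the cytosolic tail, preferring mIAA7 or AID* to the more disruptive mAID. Tag the receptor-free parent as well.

**Measurement.** Dose growing cells with 0.5 µM adamantyl-auxin and collect samples at 0, 15, 30, 60, 90 and 120 minutes. Write F(t) for their fluorescence, N for that of the tagged parent and B for that of untagged cells. The share already missing from the reference arm is 1 − (F(0) − B)/(N − B). The share surviving treatment is (F(t) − B)/(F(0) − B).

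**Interpretation.** The planned schedule is realistic, since ADH1 strains can clear about 90% of such a protein by 30 minutes and upwards of 95% by 60. Levelling off above 10% signals a problem. Different expectations apply to the top 5% of the proteome, where clearance may require two hours or more and further receptor does not rescue the most abundant targets.

**Adjustment.** When clearance falls short, evaluate the weak RNR1 promoter beside ADH1 before resorting to extra copies or localisation signals. Adopt the one with the smallest remnant at labelling time, provided that basal loss is acceptable. If it is not, drive the receptor with GEM-GAL and a short pretreatment with 800 nM estradiol. Omitting the pretreatment adds roughly an hour, while extending it overnight produces more basal loss than ADH1.

**Limits.** This guidance comes from a small set of abundant, C-terminally tagged proteins, and not every target suffers under GPD. Tagging the freezer strain in parallel will show whether this one does.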